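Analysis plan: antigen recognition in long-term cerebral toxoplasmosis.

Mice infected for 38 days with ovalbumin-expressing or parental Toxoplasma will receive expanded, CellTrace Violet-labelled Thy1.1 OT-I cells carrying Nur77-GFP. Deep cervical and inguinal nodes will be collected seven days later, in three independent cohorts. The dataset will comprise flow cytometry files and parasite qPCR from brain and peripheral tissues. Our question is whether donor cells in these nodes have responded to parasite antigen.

The primary endpoint will be the percentage of Thy1.1 cells that have lost all violet dye. For each node type, we will estimate the ovalbumin-minus-parental difference, blocking by cohort. A consistent excess will establish antigen dependence.

GFP will remain exploratory unless it distinguishes the infections, since it can be equivalent at this harvest even when dilution differs roughly fivefold. How widely that happens is unknown.

Inguinal nodes will be analysed as test samples regardless of qPCR, because they can match cervical nodes when little parasite DNA remains outside the brain.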